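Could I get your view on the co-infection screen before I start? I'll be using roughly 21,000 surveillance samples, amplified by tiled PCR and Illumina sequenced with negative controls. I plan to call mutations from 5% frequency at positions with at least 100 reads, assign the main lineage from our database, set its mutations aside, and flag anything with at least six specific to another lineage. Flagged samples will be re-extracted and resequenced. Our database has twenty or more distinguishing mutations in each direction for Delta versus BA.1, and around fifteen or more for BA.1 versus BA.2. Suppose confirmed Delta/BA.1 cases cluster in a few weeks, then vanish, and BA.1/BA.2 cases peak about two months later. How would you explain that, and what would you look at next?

To catch two lineages at once, someone has to be exposed to both within a short interval. Co-infections should therefore roughly track the product of the two lineages' frequencies, scaled by overall incidence, and peak near each changeover.

Could the six-mutation cutoff be shaping that? A true mixture comfortably above 5% should show most of its fifteen to twenty or more markers, so it can lose several to amplicon dropout and still pass. Random errors will rarely hit six markers of one lineage, and re-extraction and resequencing deal with most laboratory contamination. Moving the cutoff a little would change some borderline calls near the detection limit, but the same rule applies every week and couldn't plausibly create two peaks months apart. I'd keep six.

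So I'd read this as successive periods of co-circulation. BA.1 displaced Delta quickly, leaving a brief window that closed when Delta disappeared, and BA.2's later rise against BA.1 opened another.

Next, plot confirmed cases as a fraction of samples sequenced each week against the product of the relevant lineage frequencies, expecting peaks near each crossover. Then examine marker frequencies along each genome. Simple mixtures should give roughly constant, complementary proportions, while a sustained switch across several amplicons suggests recombination. I'd also search the following weeks' samples for recombinants, since these overlaps are when they can arise.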